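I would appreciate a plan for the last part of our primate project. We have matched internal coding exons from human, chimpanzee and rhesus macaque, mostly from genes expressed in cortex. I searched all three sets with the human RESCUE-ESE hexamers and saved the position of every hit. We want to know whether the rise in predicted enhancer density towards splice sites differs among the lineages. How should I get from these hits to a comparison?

You can work directly from the hits you have. Comparisons like this go wrong when each species brings its own predictions and one set is at odds with its exons. The zebrafish hexamers, for example, are mainly rich in C and poor in A, and lean towards amino acids that are uncommon beside splice sites. You applied a single, well-supported human set to three close relatives, so differences between lists cannot enter your result.

1. Define the two flanks and the core identically in all three primates, without overlap. Drop an exon from every species if it is too short in any.

2. In each region, divide the number of hits by the number of six-base windows.

3. Express each flank's density relative to the core, keeping the 5′ and 3′ ends separate.

4. Take paired differences between species, and bootstrap by gene because exons from one gene are not independent.

5. Plot the profiles with their intervals, and describe them as predicted enhancer density, since a match alone does not demonstrate activity.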